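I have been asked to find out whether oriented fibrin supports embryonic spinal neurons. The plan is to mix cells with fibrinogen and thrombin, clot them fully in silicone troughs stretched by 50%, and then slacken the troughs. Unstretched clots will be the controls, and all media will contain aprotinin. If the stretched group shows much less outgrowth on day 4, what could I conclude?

Most people would worry about cells dissolving the fibrin, but the aprotinin is there to restrain that. I am more interested in the fact that the shape change comes after solidification. Anything caught in a continuous mesh is liable to be distorted with it, whereas a liquid can move around it. Cells hurt that way might look normal for hours.

My clot is such a mesh, and the shortening trough would load it with the neurons inside. Less outgrowth could then mean fewer survivors, and I would wrongly report that orientation inhibits growth.

In collagen, releasing this much stretch after setting kills most embryonic hippocampal neurons within three days, probably through transmitted stress. Releasing it as fibrils first appear spares them and aligns the gel. I can only suspect the same of fibrin, and I cannot borrow collagen's five-minute hold, because thrombin sets a different pace.

I will image labelled fibrin, find when short fibres emerge, and add a group released then, at the same strain. All groups will get live/dead and metabolic assays on day 3, with fibre angles measured separately. If timing is responsible, early release should bring survival close to that of the controls.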